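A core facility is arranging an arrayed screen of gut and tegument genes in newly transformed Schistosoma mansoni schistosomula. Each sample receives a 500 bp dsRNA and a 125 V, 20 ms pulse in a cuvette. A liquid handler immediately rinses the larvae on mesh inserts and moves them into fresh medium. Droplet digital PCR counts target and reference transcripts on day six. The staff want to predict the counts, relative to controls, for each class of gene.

Each day-six count reflects two opportunities for dsRNA to enter: the instant of the pulse and the days spent in culture. Labelled dsRNA reaches the gut within about an hour and a half of transformation, so feeding probably explains the second route, although that is unproven.

First, divide target copies by reference copies. Divide that ratio by the same ratio from matched worms given irrelevant dsRNA. Call the result R, so that knockdown is 1 − R.

Second, let P be the fraction of transcript left by the pulse alone and S the fraction left by soaking alone. Immediate rinsing ends exposure, so the facility's design measures P. Expect P to be 0.85 to 1 for gut genes and about 0.5 for tegument genes.

Third, consider an unrinsed sample. Tipping 30 µg from a cuvette into 1 ml creates a full soaking dose, and R falls to about 0.25 or less. It is easy to credit that to the pulse.

Fourth, remove the pulse. S is also about 0.25 or less in both classes. Continued exposure is therefore sufficient, and the robot is discarding what matters most. Counting droplets precisely cannot restore the lost effect.

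The design follows directly. Leave about 400 unpulsed worms per well in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA for six days. Rinse only at harvest, and amplify outside the dsRNA region to avoid counting residual template.

These expectations rest on few genes, and findings elsewhere are mixed. Before screening, take one gene from each class through soaking only, pulsing then soaking, pulsing then rinsing, and pulsing before dsRNA addition, each with its own control. The first and third arms give your own S and P.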